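In α-synuclein–YFP seeding assays in HEK293T cells, a reporter that matches the seed's sequence can miss brain-derived seeds entirely. Mice expressing human E46K α-synuclein fall ill and accumulate inclusions after inoculation with E46K fibrils, yet their brain extracts leave the E46K reporter at background. Relying on the matched reporter alone would score these diseased brains as negative.

A full-length reporter carrying both E46K and A53T does detect these seeds, while wild-type, A53T and truncated A53T reporters do not. Expect a signal roughly ten times background, though it varies widely and that size rests on little data.

Why the matched reporter fails is unknown. One possible explanation is that slow-growing aggregates are lost as cells divide, and that A53T speeds aggregation enough to maintain them. Alternatively, the E46K line may simply be insensitive, or A53T may change which folds the reporter accepts.

The double mutant is not a universal reporter, because the right choice depends on both inoculum and host. It misses wild-type fibrils passaged in E46K mice, so use a wild-type or A53T reporter for those. Nor is it always needed. E46K fibrils passaged in mice expressing wild-type human protein seed the wild-type, A53T and double-mutant reporters, although the E46K reporter misses them too.

These patterns hold for recombinant fibrils passaged once in mice. It isn't established whether they extend to E46K patient brain or to non-dividing cells, or whether adding A53T helps other variants. Whatever your seeds, check the reporter before trusting a negative.

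Validate with brain independently confirmed to contain aggregates, since a response to recombinant fibrils does not guarantee a response to brain extract. Run it alongside control brain on the matched reporter, the matched reporter with A53T added, and the wild-type and A53T reporters. A workable method is to precipitate the extracts with phosphotungstic acid and read total aggregate fluorescence per cell after four days. Compare each reporter with its own control-brain background. If no reporter detects confirmed aggregates, examine the extraction and the cell lines, and do not conclude that seeds are absent.

Check negative samples by staining for phosphorylated α-synuclein and blotting the detergent-insoluble pellet for total α-synuclein. Finding no phosphorylated protein does not exclude seeds, since E46K mice given wild-type fibrils carry seeds without detectable phosphorylated aggregates.

For E46K fibrils passaged in E46K mice, use full-length E46K,A53T. For a new inoculum or host, keep the matched reporter if it separates confirmed positive brain from controls, and otherwise use one that does.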